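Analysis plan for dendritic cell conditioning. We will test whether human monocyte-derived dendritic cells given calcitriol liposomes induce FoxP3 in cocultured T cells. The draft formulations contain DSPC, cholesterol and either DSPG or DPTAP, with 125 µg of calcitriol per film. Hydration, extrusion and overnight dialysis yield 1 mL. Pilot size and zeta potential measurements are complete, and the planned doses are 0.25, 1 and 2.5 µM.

Replace DSPC with DOPC, and analyse responses against measured calcitriol doses. Cholesterol-containing DSPC vesicles of either charge retain only about 2%, against roughly 60% with unsaturated DOPC. Our stocks would therefore be near 6 or 180 µM, making the top dose impractical with DSPC. Size and zeta potential barely reflect this difference and will not count as evidence of loading. As these expectations come from a single laboratory, we will assay every batch by reversed-phase chromatography and report 100 × post-dialysis concentration / pre-extrusion concentration, corrected for volume.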